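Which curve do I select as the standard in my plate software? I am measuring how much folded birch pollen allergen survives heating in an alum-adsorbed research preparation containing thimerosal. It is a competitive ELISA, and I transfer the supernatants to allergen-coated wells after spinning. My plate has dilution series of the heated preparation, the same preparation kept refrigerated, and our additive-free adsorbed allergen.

Select the refrigerated preparation. Thimerosal transfers with your supernatant and can reduce maximum signal and change the slope, apparently by affecting the coating or antibody. Against additive-free material, that dimming could pass for surviving allergen.

Fit a four-parameter logistic curve to the refrigerated series, then hold its plateaus and slope constant for the heated series. Percent surviving is 100 × refrigerated EC50/heated EC50, where EC50 is the midpoint concentration.

This is unverified for allergens, so check the fit and recovery of known dilutions. Share a standard only if both unheated curves coincide.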